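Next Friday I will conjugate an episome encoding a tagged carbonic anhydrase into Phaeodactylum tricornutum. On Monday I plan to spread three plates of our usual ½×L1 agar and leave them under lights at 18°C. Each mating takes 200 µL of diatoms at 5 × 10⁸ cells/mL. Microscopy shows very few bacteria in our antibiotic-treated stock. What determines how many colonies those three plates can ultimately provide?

Let N be the diatoms harvested and p the colonies obtained per diatom mated. Total yield is Np. Concentrating cells to a standard density fixes the input at 10⁸ per mating, but p still reflects their growth conditions.

Supplementing Monday's agar with 5% LB raises N and p about twofold each. One mating then yields double, and mating the whole harvest yields approximately (2N)(2p) = 4Np.

Include the LB despite your few bacteria, and check for overgrowth on Friday. The multipliers rest on little evidence, so verify N and p against an unsupplemented plate.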